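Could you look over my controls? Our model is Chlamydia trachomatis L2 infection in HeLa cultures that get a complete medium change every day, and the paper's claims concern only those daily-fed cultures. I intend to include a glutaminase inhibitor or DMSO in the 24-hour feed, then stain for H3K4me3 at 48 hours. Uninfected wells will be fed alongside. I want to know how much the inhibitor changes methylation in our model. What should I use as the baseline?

Use the infected DMSO wells, fed exactly like the inhibitor wells.

A medium change at 24 hours does partly suppress histone hypermethylation at 48 hours in this infection. That causes trouble when someone takes refed wells to represent the full effect of an undisturbed infection. Your claims concern daily-fed cultures, so the feed belongs to the system you are describing, however it acts. Untouched wells would answer a different question.

Prepare the inhibitor and control feeds from one batch of warm medium, with the same final DMSO concentration. At 24 hours, replace the same volume in every well, giving the uninfected controls DMSO medium too. At 48 hours, fix and stain everything together and image with constant settings. Score many nuclei per well, since only some infected cells become hypermethylated.

Compare infected DMSO wells with uninfected DMSO wells for the infection's effect in your model. Then compare infected inhibitor wells with infected DMSO wells for the drug's effect, repeating across independent infections. State the feeding schedule in the paper and go ahead with your design.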